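Why should a short peptide seem more prone to splicing than a long one? Proteasomes chop both and occasionally join fragments together, yet spliced products form a greater share of the short peptide's repertoire. The probable reason is that end pieces, released by a single cut, supply much of the splicing, and short peptides have little middle.

Consider also an MRI signal plotted against the disorder of nerve fibres. Disordered regions tend to be poorer in myelin, so the trend includes a density effect and can be assigned to the wrong tissue change. In both examples, the things compared differ in an additional quantity that leaks into the result.

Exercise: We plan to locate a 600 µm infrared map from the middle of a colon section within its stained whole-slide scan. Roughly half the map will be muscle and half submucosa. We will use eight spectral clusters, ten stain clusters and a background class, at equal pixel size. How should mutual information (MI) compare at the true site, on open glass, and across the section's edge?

Solution: These windows differ in an additional quantity, their division between glass and tissue. It enters MI much as ends enter the spliced share, or myelin the MRI trend, although the relationship here is not a steady rise. Open glass has one label and scores zero. At an edge, however, muscle may fall on glass and submucosa on tissue, so that each image predicts the other well. The true site may share only about half a bit, since spectra and stains group pixels differently. The edge can therefore win, and an interior map would be reported as peripheral.

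A background class is insufficient unless the score also prefers background to meet background. Label it in both images, thresholding the infrared before scattering correction. Then use restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Here m is the proportion of pixels with background on just one side, and b the proportion with it on both. The last term is zero when b = 0. Take α = 0.25 and work in bits. A placement half on glass then loses about 0.21 bits, while pairings between tissues cost nothing. That overturns only a narrow lead, and a clean half-and-half edge match can score about 1 bit before the penalty, so accept a winner only if m is small and the muscle boundary lines up in the overlay.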